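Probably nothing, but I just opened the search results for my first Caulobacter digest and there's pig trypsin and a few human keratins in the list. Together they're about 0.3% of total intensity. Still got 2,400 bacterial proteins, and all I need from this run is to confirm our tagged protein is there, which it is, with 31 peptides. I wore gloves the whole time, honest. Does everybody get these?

Yes, everybody gets these. The pig trypsin is the enzyme you added, which digests itself a little, and keratins come from skin flakes and dust that reach tubes and reagents even when you wear gloves. At 0.3% of total intensity, you have a clean prep. With 2,400 bacterial proteins and 31 peptides from your tagged protein, the run has done its job, so mark those hits as contaminants and carry on.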